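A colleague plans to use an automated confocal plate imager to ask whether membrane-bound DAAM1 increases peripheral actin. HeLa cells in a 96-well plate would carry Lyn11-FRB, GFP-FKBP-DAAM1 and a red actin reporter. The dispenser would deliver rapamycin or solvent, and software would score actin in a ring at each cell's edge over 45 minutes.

Most people would dispense rapamycin alone, but intact actin keeps this fusion largely in place for an hour, so the wells could falsely suggest inactivity. Dispense 500 nM latrunculin A together with 1 µM rapamycin. Image frequently, and wash once actin forms small, short-lived foci and DAAM1 outlines the cells, typically at 15–20 minutes. Use latrunculin-free medium containing 1 µM rapamycin, and start scoring regrowth immediately. Reprogram the comparison wells to receive the same pulse and wash without rapamycin.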